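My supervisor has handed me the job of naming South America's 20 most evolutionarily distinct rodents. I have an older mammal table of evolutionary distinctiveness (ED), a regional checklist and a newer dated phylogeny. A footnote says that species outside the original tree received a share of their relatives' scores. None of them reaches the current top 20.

A quick sort could wrongly exclude those footnoted rodents. Sharing tends to leave imputed ED around a third to a half too low, while tree-derived scores may stand. I need complete dated trees of all rodents, with absent species constrained to their genus or family. I will rank their median ED, then extract the South Americans. If time runs out, I will admit any whose split from its nearest living relative exceeds the cutoff, leaving undocumented cases unresolved. The pattern is not consistent across labs, so I must check median log(old/new) for each score type.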